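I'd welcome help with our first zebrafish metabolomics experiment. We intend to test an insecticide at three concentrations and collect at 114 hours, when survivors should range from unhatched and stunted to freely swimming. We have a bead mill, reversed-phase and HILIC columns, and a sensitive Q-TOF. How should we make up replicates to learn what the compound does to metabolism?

Start from the variety you expect within each treatment. When differently responding things contribute to one reading, the quiet ones dilute the response and the contrary ones subtract from it. Enzymologists probably lose sight of some reaction steps this way, when the light gained as a protein changes shape is offset by light lost as its fluorescent product escapes.

Your stunted larvae may have a distinctive profile while the swimmers stay close to controls. Mixed together, they would suggest a weak, uniform action that no animal actually shows.

Make the individual larva your replicate. As it happens, one can give as many quality-filtered features as ten, though findings elsewhere are uneven. Check with tubes of one, two and ten, and combine experimental animals only if singles clearly miss things you need. Otherwise, score and freeze 8–12 per condition separately, spanning the phenotypes. Freeze-dry each, mill it in 500 µL of 80% isopropanol, centrifuge, and inject 20 µL for reversed-phase and 4 µL for HILIC. Pool leftover controls for quality control.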